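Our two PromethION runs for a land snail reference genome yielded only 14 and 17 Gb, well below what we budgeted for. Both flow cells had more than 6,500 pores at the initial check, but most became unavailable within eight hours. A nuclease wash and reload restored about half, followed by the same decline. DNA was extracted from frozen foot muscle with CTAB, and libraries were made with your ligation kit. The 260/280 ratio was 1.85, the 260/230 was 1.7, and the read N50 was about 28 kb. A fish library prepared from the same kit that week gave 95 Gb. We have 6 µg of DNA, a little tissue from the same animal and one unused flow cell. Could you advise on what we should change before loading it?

The likeliest cause is pore blocking by the snail DNA or by mucopolysaccharides carried through with it. Your fish run argues against a kit problem, and recovery after nuclease suggests that much of the blocking involves DNA. I would both clean and shear the sample before using the last flow cell.

Re-extract about 3 µg with CTAB and chloroform at 1.4 M NaCl, then precipitate and bead clean it. Aim for a 260/230 of at least 2.0, with NanoDrop and Qubit agreeing within about 20%. If it stays impure, extract the remaining tissue, trimmed of its mucous surface, using a sorbitol prewash and a Genomic-tip. Shear to 10 to 15 kb, since shorter molecules generally block less.

If possible, test the library overnight on a MinION or Flongle. Continued rapid blocking with clean DNA would point to the sequence itself, which is a recognised difficulty in molluscs. In that case, use a PCR-amplified library, reserving 100 ng now for the purpose. You would lose methylation and read length, but your existing 31 Gb supplies long reads. PacBio HiFi is the other good fallback.

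For the final run, prepare enough library for three or four loads at the protocol's recommended amount. Wash and reload when sequencing pores fall to about half, without waiting for output to collapse.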